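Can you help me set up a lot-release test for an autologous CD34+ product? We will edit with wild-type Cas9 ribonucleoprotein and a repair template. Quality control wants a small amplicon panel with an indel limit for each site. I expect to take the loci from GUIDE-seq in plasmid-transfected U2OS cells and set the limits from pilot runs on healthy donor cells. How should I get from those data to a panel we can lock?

First establish which sites your process edits, using more than the U2OS list. Those hits can all be at background in CD34+ cells while sites identified only by prediction carry indels. A release test built on the hits could pass every lot without measuring the off-target edits it contains.

1. Alongside GUIDE-seq, search the genome for similar sequences. You can use COSMID, permitting three or fewer mismatches within the 19 PAM-proximal bases. Budget for dozens of candidates.

2. Combine the two lists. Retain sites that rank poorly or show no editing in U2OS, because neither clears them in your product.

3. Edit CD34+ cells in replicate under manufacturing conditions, and reserve mock-treated cells from each donor.

4. Deep-sequence the entire combined panel. The edits at issue can be below 1%, so establish a detection limit comfortably beneath that.

5. Set each site's background from the matching donor's mock. Call the site edited if it exceeds that background reproducibly.

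6. If any off-target site is edited, move to high-fidelity Cas9 and resequence the full panel. For an IL2RG guide in CD34+ cells, that change brings edited sites to background, whereas trimming the guide from 20 to 19 nucleotides with wild-type enzyme does not.

7. After a nuclease change, compare viability, on-target indels and template integration between the enzymes. These appear to be preserved, but the evidence is thin, so measure them in your pilot runs.

8. Document negatives as no detectable indels at the sites sequenced, with the nuclease and detection limit. That wording matters because even the combined list can miss sites.

9. Only now choose the routine panel. Include the target and every site that was reproducibly edited with either enzyme, whichever list supplied it. Set the limits using the mock backgrounds and pilot runs of the final process, and lock that panel.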